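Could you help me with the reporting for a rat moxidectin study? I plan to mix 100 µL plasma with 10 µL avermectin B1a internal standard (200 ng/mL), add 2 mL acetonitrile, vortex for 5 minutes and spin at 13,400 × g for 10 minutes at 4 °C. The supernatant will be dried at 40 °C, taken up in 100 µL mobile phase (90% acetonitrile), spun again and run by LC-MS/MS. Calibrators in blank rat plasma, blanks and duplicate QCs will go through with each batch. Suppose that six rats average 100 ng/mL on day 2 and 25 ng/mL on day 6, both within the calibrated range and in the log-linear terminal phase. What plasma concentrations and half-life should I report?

I first ask what the acetonitrile does besides precipitating protein. It could trap lipophilic moxidectin in the pellet, but twenty volumes of a good solvent and five minutes of vortexing should release it from proteins and lipoproteins. The plasma calibrators share any constant loss. To shift the half-life by even 10%, recovery would have to differ by roughly 15% between the two concentrations in a way that calibration missed, which is unlikely with both in range.

I then consider the tubes, drying and second spin, which could leave drug on walls or in residue. Drying at 40 °C is mild for this nonvolatile compound, the cold spin will not precipitate such trace amounts, and 90% acetonitrile redissolves it well. The solvent also carries phospholipids that can suppress ionisation, and avermectin B1a may not track that perfectly, but matched plasma calibrators should absorb most of the effect. The internal standard's added volume is identical throughout, and 100 µL of plasma ends as 100 µL of extract, so I need no dilution or recovery correction.

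With passing QCs, I would report mean concentrations of 100 ng/mL on day 2 and 25 ng/mL on day 6. That is two halvings in four days, giving a terminal half-life of 2.0 days (48 hours) and a rate constant of about 0.35 per day.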